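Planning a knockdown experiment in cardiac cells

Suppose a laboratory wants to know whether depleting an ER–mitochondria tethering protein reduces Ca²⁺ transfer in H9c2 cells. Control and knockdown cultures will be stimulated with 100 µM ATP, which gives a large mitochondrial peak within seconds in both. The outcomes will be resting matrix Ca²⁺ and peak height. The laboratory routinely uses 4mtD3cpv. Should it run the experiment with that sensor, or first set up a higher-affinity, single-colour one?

The choice depends on the signal to be measured. There is a known difficulty with 4mtD3cpv when a drug produces a small, slow ER leak. In a cardiac cell line its ratio can then stay flat while mito-R-GECO1 brightens, probably because the latter is more sensitive, although pH may contribute. In such an experiment, a good ATP response does not validate the negative result.

Here the ATP response is itself the object of study. It is a large transient in both groups, and 4mtD3cpv detects it. The other outcome, a resting level compared between separately treated cultures, positively calls for a ratiometric probe. The raw brightness of a single-colour sensor depends on expression, which may differ between control and knockdown cells.

The usual procedure therefore applies.

1. Express 4mtD3cpv in both groups on the same schedule, and confirm the knockdown.

2. Image the groups in alternating order, with the same buffer, temperature and acquisition settings.

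3. Record a stable baseline, add 100 µM ATP, and sample quickly enough to capture the peak.

4. Subtract background from each channel and divide acceptor emission by donor emission to obtain the ratio, R.

5. For each cell, take the mean ratio before addition, R₀, as the resting value. Calculate the response as peak R minus R₀.

6. Average the cells within each independent culture, and compare groups using those averages.

A smaller peak in the knockdown indicates a smaller matrix Ca²⁺ response to ATP. As in any transfer experiment, check that ER release is comparable before attributing the difference to coupling between the organelles.

Changing sensors would sacrifice ratiometric correction and the resting comparison in order to look for a kind of signal that this experiment does not concern. The laboratory should go ahead with 4mtD3cpv.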